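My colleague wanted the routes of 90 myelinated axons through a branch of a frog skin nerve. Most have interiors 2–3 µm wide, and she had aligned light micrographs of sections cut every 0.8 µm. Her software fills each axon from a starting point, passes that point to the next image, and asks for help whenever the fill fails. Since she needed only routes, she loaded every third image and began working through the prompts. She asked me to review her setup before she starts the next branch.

She should load every image. Axons under about 4 µm have interiors only a few pixels wide, so slight wandering or misalignment puts the transferred point outside them. When sections are skipped, failures per step rise faster than the number of steps falls. Taking every third image probably gives her nearly half again as many corrections overall, even though she wants only routes. That estimate rests on limited evidence, so she can check it by tracing the same axons over one short stretch at both spacings and comparing total prompts.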